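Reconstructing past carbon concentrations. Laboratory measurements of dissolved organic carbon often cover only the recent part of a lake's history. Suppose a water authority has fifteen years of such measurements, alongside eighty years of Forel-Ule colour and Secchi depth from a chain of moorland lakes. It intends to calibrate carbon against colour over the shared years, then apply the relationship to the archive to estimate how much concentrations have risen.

A direct conversion could understate past carbon and so exaggerate the rise, however good the modern calibration. The colour scale combines Forel's classes 1-11 with Ule's browner classes 12-21. Older surveys may have carried just the first set without recording the fact. Peaty water would then be entered as 11 at most, or omitted, and the equation would turn those entries into plausible low concentrations. Validation on recent samples cannot reveal this.

Audit the archive before converting it or rejecting outliers.

1. Determine whether Ule readings had their own numbering. After reconciling them, treat numbers beyond 1-21 as missing.
2. Group lakes that shared equipment and draw yearly class histograms. Record annual maxima and the fractions left blank, scored 11, and scored 12 or higher.
3. Repeat with low-transparency samples, since clear water may have no reason to reach 12. Begin with Secchi depths no greater than 2 m, and tune the limit to where Ule classes are frequent in known full-scale years.
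4. Make the decisive comparison, between observed Ule counts and E = n × p. Here n is the year's number of turbid samples, and p is the fraction of similar samples reaching 12 under the full scale. When E is large and the count is near zero, presume a cap even without written evidence. An excess of 11s or blanks reinforces that judgement.
5. Date adoption from the sustained appearance of Ule classes, since scattered earlier entries may reflect occasional use.
6. Reconstruct carbon only from that date. Omit capped periods in full, as their clear samples alone would also give too low a baseline.

This diagnosis is an inference, and experience with it is limited. Check whether the ceiling vanishes simultaneously across lakes at matched season and transparency, and state how exclusion alters the estimated rise. If few usable years remain, forgo the reconstruction and report Secchi trends, noting that depths rounded to whole metres can mask change in the darkest lakes.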